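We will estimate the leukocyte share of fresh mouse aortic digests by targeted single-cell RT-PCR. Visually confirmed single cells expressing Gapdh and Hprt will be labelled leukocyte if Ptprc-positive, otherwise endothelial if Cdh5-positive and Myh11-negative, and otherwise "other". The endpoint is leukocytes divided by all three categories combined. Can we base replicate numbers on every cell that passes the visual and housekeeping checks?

Review. Doublets might inflate the leukocyte count, but visual confirmation deals reasonably with those. More interesting is the category that demands complete absence of a marker, since true members with a trace get turned away and sample sizes can collapse. Aortic endothelial cells can all carry low Myh11, so your endothelial category may be empty. Counting them would require grading Myh11 against smooth muscle and checking further genes from both lineages.

For that error to matter here, it must change your numerator or denominator. A cell moved from "endothelial" to "other" changes neither, because Ptprc is scored first and every category enters the total. Calculate replicates from all cells passing those checks and the expected variation between mice, and keep the labelling as proposed.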